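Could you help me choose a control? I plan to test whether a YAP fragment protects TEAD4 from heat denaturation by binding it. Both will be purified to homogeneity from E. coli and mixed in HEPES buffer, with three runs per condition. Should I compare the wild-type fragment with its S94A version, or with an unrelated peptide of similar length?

You would be attributing a mutant's failure to one broken contact. That goes wrong when the altered surface also recruits something else, whose contribution gets added to the intended partner's. In mammary cells, S94A weakens association with serum response factor as well as TEAD, and abolishes IL6 and sphere responses that TEAD depletion enhances. There, you would test dependence by depleting TEAD with YAP left wild type.

Such confusion needs another partner to be present, and your tube holds only YAP and TEAD4.

Use S94A, which is the closer match to your fragment. Run TEAD4 alone and with each version at equal concentrations. If wild type raises the melting temperature and the mutant does so less, attribute the protection to YAP–TEAD4 binding.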